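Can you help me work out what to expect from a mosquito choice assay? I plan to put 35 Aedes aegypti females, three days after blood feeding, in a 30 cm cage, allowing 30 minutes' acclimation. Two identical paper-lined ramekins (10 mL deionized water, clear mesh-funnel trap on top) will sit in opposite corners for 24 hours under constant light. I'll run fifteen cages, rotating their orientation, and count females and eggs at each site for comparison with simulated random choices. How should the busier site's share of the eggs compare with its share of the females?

I'll follow the eggs from the females to the paper. Three days after feeding, most females should be gravid, each carrying very roughly 50 to 100 eggs. Those that stay outside contribute to neither site, so I would calculate shares among trapped females only. Those that enter may lay everything, retain some eggs, or drown first. Late entry and constant light could reduce laying within 24 hours, but should do so about equally at both sites. Eggs can end up on the water or mesh as well as the paper, so I would count those too.

Free Aedes aegypti can spread a clutch among containers, and I wonder whether confinement could manufacture clustering. The funnels do tie each female's eggs to her first choice, but that is exactly what should make the two shares agree. Holding independent arrivals cannot make them favour the same trap beyond chance. It does mean that eggs come in clutches, so the simulation must assign whole females with their eggs. With 30 trapped females, chance alone gives the busier site roughly 57% on average.

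For the shares to separate, eggs per female would have to differ between sites. Crowding might inhibit laying, or earlier arrivals might have longer to finish. Yet if the busier site held 70% of the females, its output per female would need to fall by about a third to bring its egg share down to 60%. With identical water, damp paper and gravid females confined for hours, I see little reason to expect a consistent difference that large.

I expect the busier site's share of eggs to roughly match its share of females, with scatter of perhaps five to ten percentage points per cage. Eggs per female should be similar at both sites, so any egg imbalance will mainly reflect where the females went.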